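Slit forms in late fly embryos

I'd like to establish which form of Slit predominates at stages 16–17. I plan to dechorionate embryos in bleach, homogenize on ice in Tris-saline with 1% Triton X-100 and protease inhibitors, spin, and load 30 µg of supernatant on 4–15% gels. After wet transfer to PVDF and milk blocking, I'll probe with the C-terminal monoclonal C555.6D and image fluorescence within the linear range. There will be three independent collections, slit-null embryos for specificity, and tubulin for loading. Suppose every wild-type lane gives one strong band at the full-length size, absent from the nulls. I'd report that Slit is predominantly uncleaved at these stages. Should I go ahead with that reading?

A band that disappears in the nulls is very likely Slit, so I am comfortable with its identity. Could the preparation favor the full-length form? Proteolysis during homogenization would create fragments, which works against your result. The spin, however, could produce your result. Triton dissolves membranes but leaves much of the extracellular matrix behind, and Slit binds matrix. Recovering the intact protein does not tell me that its C-terminal fragment was recovered too, because cleavage can change what a piece binds. If that fragment is held more tightly, you would discard the only cleavage product C555.6D can see. Replicates, tubulin and linear imaging would all still look fine.

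I can't say that this happens in your buffer. Labs differ in how readily they detect the fragment, and it can run near either 40 or 80 kDa, so check both positions. Its absence could reflect little cleavage, degradation or poor extraction, and this blot cannot separate them.

I would not report that reading yet. First blot matched proportions of supernatant and hot-SDS-extracted pellet, then probe the same samples with an N-terminal antibody for the roughly 150 kDa partner. Either fragment would demonstrate cleavage, while naming a predominant form requires comparable recovery and detection. For now, say only that full-length Slit was detected under your extraction conditions.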